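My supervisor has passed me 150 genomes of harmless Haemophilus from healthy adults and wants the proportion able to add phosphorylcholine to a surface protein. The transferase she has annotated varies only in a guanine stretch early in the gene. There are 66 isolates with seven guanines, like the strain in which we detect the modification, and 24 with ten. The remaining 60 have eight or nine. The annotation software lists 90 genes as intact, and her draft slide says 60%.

Those 24 ten-base alleles encode a protein one glycine longer than the one we know works. The software calls them intact because the frame survives, but a single added glycine can eliminate a transferase's detectable activity. The evidence for that is limited to one enzyme, so I cannot call ours dead either.

I will record frame and function separately: 66 ON, 60 OFF and 24 "in frame, function unresolved", left missing in any binary column. The slide should give 66/150 to 90/150, or 44% to 60% predicted active.

To narrow that, I need immunoblots of several independent ten-base isolates, with a seven-base positive and a frameshifted negative. I will recheck the stretch in the cultures I harvest and denature the samples so that neighbouring sugars cannot mask the target. A blank lane counts only if the acceptor protein is there.

Consistent signal makes ten ON and restores her 60%. Consistent absence makes it OFF and gives 44%. Mixed results would send me to the other pathway genes.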